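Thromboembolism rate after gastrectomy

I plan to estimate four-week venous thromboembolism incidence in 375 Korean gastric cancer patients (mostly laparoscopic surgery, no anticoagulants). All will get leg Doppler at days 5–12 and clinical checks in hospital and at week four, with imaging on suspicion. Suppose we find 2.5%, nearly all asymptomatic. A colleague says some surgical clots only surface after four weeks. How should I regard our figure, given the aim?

The straightforward reading is that about 2.5% of these patients have detectable venous thromboembolism within four weeks of gastrectomy without anticoagulants. That represents nine or ten events, with a 95% confidence interval of roughly 1.2% to 4.7%.

Your colleague is right that risk persists beyond a month, particularly in cancer patients. That would make your figure too low if you presented it as the 90-day incidence, or as every clot the operation causes. But you set out to measure four-week incidence, and a clot presenting in week seven falls outside that outcome by definition. Longer follow-up would answer a different question without changing your count at week four.

Your figure therefore stands for its stated aim. Report it as a four-week incidence of about 2.5%, nearly all asymptomatic, detected by routine Doppler at days 5–12 and clinically prompted imaging through week four. Give the confidence interval, and compare it with rates obtained using similar screening over a similar period.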